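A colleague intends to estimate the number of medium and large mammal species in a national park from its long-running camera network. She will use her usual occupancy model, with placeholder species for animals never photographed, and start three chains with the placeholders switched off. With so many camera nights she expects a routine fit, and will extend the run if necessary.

Her cameras may have missed almost nothing. In simulated communities analysed in JAGS with Beta(0.001, 1) on inclusion, that is when richness R-hat is worst, sometimes despite long runs. She should allow for it here.

If R-hat persists above 1.1, she should add a chain with the placeholders switched on, match the burn-in, and compare richness tables across chains. Community occupancy and detection parameters need their own check. If these converge and all chains stray only briefly from the photographed count, she can report richness with its R-hat. If chains stick apart, she should say so and withhold the interval.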